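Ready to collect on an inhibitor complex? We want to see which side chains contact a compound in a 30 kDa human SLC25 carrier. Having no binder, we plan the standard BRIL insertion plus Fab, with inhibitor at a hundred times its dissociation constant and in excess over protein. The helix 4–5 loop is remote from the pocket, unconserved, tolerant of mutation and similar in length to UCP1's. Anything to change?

Best answer: Occupancy is what people usually query, but your concentration should saturate the site. I'd look at the linkage between the thing you align and the thing you measure. Small swings at a connection become appreciable displacements farther away, and fine features average out first. BRIL junctions probably allow such swings, so you could get a handsome Fab and an unreadable pocket, despite full occupancy.

UCP1 (uncoupling protein 1) has a published nanobody against that loop, so make your carrier bind it. Replace about 20 residues with the UCP1 segment, keeping register and omitting linkers, and match the surrounding support and contact residues. Copy TC-Nb4's Fab-facing framework positions into the nanobody, then add the universal NabFab and its elbow-stiffening nanobody.

Side-chain resolution is possible this way, though it's established for just one carrier. Before freezing, confirm that all four proteins coelute and that the chimera transports and responds to inhibitor like wild type.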